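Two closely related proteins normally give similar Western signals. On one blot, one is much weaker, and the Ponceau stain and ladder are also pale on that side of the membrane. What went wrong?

The transfer was almost certainly uneven. A pale ladder cannot be explained by sample loading or antibody affinity, so this blot does not show a real difference between the proteins.

A gradual fade usually means poor contact from tired sponges or an unevenly closed cassette or lid. Low buffer or incomplete membrane wetting can also do it, while bubbles leave distinct blank spots. If you still have the gel, Coomassie staining may show protein left on that side.

Rerun with a fully wetted membrane (methanol first for PVDF), firm sponges and enough buffer, rolling out each layer. Swap the sample positions and check the Ponceau before blocking. If the same side is pale again, inspect the electrodes or borrow another transfer unit.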